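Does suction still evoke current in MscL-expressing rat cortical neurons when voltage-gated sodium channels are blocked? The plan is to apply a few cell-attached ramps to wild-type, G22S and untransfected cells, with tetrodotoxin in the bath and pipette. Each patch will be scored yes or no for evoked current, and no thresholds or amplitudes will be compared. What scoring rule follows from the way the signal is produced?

The outcome here is simply presence or absence. Recorded current is leak plus noise plus channel current, and MscL contributes either small partial bursts or large full responses. Mixing those matters when comparing sensitivity, because only full thresholds clearly separate G22S from wild type. Here, subtracting leak leaves a signal above noise in either case, so both mean yes and sorting would change no score. Run the usual few ramps, and conclude that the current persists if suction evokes reversible activity under tetrodotoxin that untransfected cells lack.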